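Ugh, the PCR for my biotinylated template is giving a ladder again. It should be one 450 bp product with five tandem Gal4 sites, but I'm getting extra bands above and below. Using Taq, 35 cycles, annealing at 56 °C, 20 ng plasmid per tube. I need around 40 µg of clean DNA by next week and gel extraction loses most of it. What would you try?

The repeats are probably annealing out of register as product accumulates, which 35 cycles encourages.

1. Use 1 ng plasmid and compare 18, 22 and 25 cycles. A ladder appearing late confirms overcycling.
2. Switch to Q5 or Phusion, with 0.5 µM primers in unique flanking sequence, and run a gradient around the recalculated annealing temperature.
3. If the ladder persists, digest the plasmid to check for mixed repeat numbers, and pick a fresh clone if needed.

Once it's clean, scale up volume. Budget one 96-well plate of 50 µL reactions, then pool and purify on enough columns to remove free biotinylated primer.

Failing that, excise the fragment from about a milligram of plasmid, fill in one end with Klenow and a biotinylated nucleotide, and remove the backbone by PEG precipitation.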